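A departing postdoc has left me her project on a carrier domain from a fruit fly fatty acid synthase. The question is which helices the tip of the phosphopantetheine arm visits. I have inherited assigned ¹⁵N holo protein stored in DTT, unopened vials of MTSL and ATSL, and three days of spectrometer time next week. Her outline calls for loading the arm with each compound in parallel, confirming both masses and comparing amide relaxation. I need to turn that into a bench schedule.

The signal in this experiment comes from an unpaired electron accelerating the relaxation of protons it passes near. I isolate that contribution by subtracting a diamagnetic rate, which works only if the arm explores the same places in both measurements.

Parallel labelling does not guarantee that. ATSL's modest chemical difference can restrain the arm in two persistent states, giving paired peaks just where the enhancement is strongest. Confirming the masses would reveal nothing. One peak of a pair holds around half the intensity, so distances based on it would be overestimated. I will instead quench the MTSL sample with ascorbate, altering only one hydrogen atom.

Before my slot, I will record a fresh holo HSQC and remove the DTT. Labelling takes 16 hours at 20 °C with ten equivalents of MTSL, followed by size exclusion and a mass check.

All the paramagnetic work comes first. My initial amide proton R₂ delays will be about 0, 8, 16 and 24 ms, revised as the decay requires. Afterwards I will put five equivalents of ascorbic acid, from a 200 mM stock, straight into the sample and hold it at 25 °C for two hours. Neither DTT nor TCEP will do, since both break the linkage. I will retest the pH, watch the bleached signals return to a plateau, and repeat the series.

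For validation, I will compare peak counts with holo and evaluate Δδ = √(0.5ΔδH² + 0.1ΔδN²), refusing any doubled reference. If I suspect docking, I will compare ¹⁵N relaxation of the arm's two amides with holo, labelling them through co-expression with a phosphopantetheinyl transferase.

Finally, I will map Γ₂ = R₂(paramagnetic) − R₂(reduced). Bleaching means only transient approach within roughly 10 Å, and free swinging can explain broadening within about 12 Å of the serine. The case against ATSL is thin, so it stays as my fallback if ascorbate is not tolerated, subject to the same validation.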